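Counting things by appearance admits whatever else looks the same.

Plant geminivirus particles consist of two fused shells. Mutants that cannot fuse them still yield pairs, probably tied together by DNA, so counting all pairs in micrographs makes faulty assembly look normal.

Gas detectors show radioactive grains in resin as spots. Air pockets and dust also give spots, probably by electrical discharge, and inflate the tally unless each signal is followed over time. Both cases need evidence beyond the silhouette.

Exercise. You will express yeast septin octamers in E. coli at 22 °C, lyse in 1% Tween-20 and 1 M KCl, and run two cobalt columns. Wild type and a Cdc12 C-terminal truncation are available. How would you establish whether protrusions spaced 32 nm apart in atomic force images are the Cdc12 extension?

Solution. A protrusion is only a shape, and anything bound at repeating sites repeats too. Here the counterpart of the false pair or spot is bacterial lipid, which would be wrongly mapped as protein.

Imaging suggests that septins carry lipid through this very purification. Truncation cannot decide the matter, since losing the extension also loses its load. Extract both constructs and a buffer blank with chloroform and methanol, then test for phospholipids and residual detergent by mass spectrometry. If lipid appears, try washing immobilised protein with CHAPS, remove the detergent, and recheck lipid content and complex integrity. Protrusions made of lipid should disappear, then return when lipid is added.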